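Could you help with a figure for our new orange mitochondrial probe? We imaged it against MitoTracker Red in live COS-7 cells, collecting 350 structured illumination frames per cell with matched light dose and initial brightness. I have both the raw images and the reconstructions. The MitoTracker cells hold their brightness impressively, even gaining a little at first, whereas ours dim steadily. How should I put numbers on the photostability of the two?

Hold off on conceding to MitoTracker Red. That early gain suggests dye is leaving injured mitochondria and lighting up the endoplasmic reticulum (ER). A cell-wide average credits this as surviving signal, which could reverse your result.

1. Average the raw images for each time point, since reconstruction may rescale intensities.
2. Segment mitochondria at every time point, using a fresh Otsu threshold on a gently smoothed copy. This matters most, so inspect early, middle and late masks. Truncate the analysis if they admit ER or miss dim mitochondria.
3. Collect unsmoothed means for the mask (M), entire cell (C), cytoplasm beyond a slightly expanded mask (O) and empty background (B).
4. Show M − B and C − B together, each divided by its first value. Quote frames to 20% mitochondrial loss and the fraction left at frame 350.
5. Give (O − B)/(M − B) its own panel. If it climbs, check the destination with line profiles in cells expressing an ER marker.
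6. Report when mitochondrial full width at half maximum in the reconstructions has grown by 25%.

The masks and ratio are working conventions, so repeat with modestly shifted thresholds before naming a winner.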